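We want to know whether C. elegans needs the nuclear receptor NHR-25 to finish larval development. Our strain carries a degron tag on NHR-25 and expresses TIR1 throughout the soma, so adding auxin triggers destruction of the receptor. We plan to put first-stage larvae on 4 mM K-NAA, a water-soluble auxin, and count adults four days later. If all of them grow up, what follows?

An adult count reflects both the animal's need for the protein and the treatment used to remove it. Reading it as need alone assumes that the choice of auxin is irrelevant. Yet in these worms, NHR-25 depletion arrests most larvae on 4 mM IAA, the natural auxin, and none on 4 mM K-NAA, for reasons still unclear. Reaching adulthood on K-NAA therefore cannot establish dispensability.

Since neither auxin is always stronger, you need both. Divide synchronized larvae among 4 mM IAA, its matched ethanol solvent, 4 mM K-NAA and plain medium. Treat the TIR1-only parent identically, and report arrest separately for each auxin.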